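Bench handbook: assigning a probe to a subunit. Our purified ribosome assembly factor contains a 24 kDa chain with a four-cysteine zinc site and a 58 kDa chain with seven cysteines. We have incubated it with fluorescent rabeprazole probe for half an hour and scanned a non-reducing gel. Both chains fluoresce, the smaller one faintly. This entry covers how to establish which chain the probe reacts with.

1. Mix equal volumes of 0.2 mg/mL complex and fresh 40 mM N-ethylmaleimide (NEM) at pH 7.5, without reductants or chelators. Uncapped thiols can strip the disulfide-linked probe or pass it between chains, which later quenching cannot reverse.
2. Wait only 10 minutes at room temperature, because zinc protects its ligands well but incompletely.
3. Add probe to 1 µM for 2.5 minutes. The zinc-bound cysteines still capture it, while the remaining NEM caps newly freed thiols.
4. Add non-reducing sample buffer immediately, preserving the disulfide, and assign the target from this gel.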